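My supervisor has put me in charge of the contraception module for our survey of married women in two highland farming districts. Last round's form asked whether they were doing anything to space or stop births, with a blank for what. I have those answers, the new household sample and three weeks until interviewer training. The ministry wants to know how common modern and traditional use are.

I should add a described, past-month prompt for every method not volunteered, ask every woman, and record those answers separately. My instinct says nobody leaves out an implant or injection, but naming them can double reports in some settings. The blank alone could miss many modern users.

I will calculate weighted gains two ways. With each woman assigned her most effective method, I expect modern gains to lead. With every method counted, they may still rival traditional gains. The evidence is inconsistent, so I will check by piloting in both districts.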